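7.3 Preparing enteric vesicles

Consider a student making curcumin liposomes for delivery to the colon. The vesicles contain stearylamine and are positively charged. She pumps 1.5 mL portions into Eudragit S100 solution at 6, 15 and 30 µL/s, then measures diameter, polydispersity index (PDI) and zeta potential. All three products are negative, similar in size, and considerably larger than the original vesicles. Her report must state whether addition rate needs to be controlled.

Her results cannot yet answer the question. Addition time equals volume divided by rate, so even her quickest transfer took 50 seconds. During such a transfer, vesicles already made negative by polymer are thought to adhere to positive newcomers, even with polymer to spare. Three slow rates can therefore produce three equally aggregated samples.

The informative experiment shortens addition to seconds. She should add 5 mM lipid to an equal volume of 2.5 mg/mL S100 in 100 mM phosphate, pH 8, stirring at 1000 rpm on ice for 30 minutes. Replicates should cover a slow feed, 250 µL/s (six seconds) and a single rapid injection. The lowest reproducible diameter and PDI identify the best procedure, and rate can be dismissed only if the injection also fails to help. Zeta potential merely establishes adsorption, while electron microscopy reveals residual clusters.

Persistent aggregation calls for faster stirring, more dilute vesicles, and polymer concentrations on either side of the original, since more is not invariably better. The best rate is unknown and must be found for each formulation.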